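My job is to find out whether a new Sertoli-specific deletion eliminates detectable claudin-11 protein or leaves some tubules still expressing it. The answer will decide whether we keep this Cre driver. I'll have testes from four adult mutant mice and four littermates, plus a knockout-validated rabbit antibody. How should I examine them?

The familiar worry is background from endogenous mouse immunoglobulin, but a rabbit primary avoids that.

I'm also relying on a sign of presence, and those can persist after function has gone. Some proteins engineered to resist cleavage look normal in amount and location while the mice resemble knockouts. Likewise, basal junction staining in a testis section can conceal a shattered network, whose gaps need a whole-mount surface view.

Any positive tubules in my mutants may well have broken networks. Still, claudin-11 in fragments and claudin-11 in a perfect mesh give me the same answer, which is that protein remains. Continuity can't change the decision.

I'll cut routine cross-sections at several levels, stain mutants and littermates together, image at identical settings, and report the fraction of positive tubules per mouse.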